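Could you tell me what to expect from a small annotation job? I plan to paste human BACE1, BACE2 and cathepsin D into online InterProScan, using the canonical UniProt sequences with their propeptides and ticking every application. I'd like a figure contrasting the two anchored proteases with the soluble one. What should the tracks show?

All three queries are ones that the server has met before. Such queries can be answered from storage, and whatever was left out of storage stays missing, regardless of the boxes you tick.

Expect a peptidase domain in each, then. Both BACE proteins ought also to show a helix near the C-terminus, but they might come back looking as soluble as cathepsin D.

The web service of around 2013 could drop transmembrane predictions without warning for sequences identical to UniProt entries, probably because its stored results excluded licensed predictors. Changing one residue restored them. Your version may differ, so submit BACE1 alongside a copy with one conservative substitution, away from the termini, hydrophobic stretches and catalytic motifs. A helix in that copy only would confirm the omission. For the figure, take domains from InterProScan, and get helices and signal peptides by running TMHMM and SignalP directly on the originals.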